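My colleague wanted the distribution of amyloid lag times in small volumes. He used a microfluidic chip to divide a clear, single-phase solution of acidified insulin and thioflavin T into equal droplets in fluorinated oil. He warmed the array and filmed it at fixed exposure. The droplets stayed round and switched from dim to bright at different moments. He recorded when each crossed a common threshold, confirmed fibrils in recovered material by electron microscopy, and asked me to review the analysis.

The analysis is appropriate. Droplet brightness is a poor clock when the droplets are protein-rich condensates. These can fluoresce immediately, probably because the viscous interior restrains the dye, and may show no obvious change during fibril formation. In that setting, I would ask for the half-time of a whole-sample fluorescence curve.

Here, each droplet is a portion of ordinary single-phase solution enclosed by oil. It acts as a tiny reaction vessel with a low starting signal, and its fluorescence reports on its entire contents. The round outline comes from tension at the oil–water interface and has no bearing on the interpretation.

He should keep his threshold-crossing times, measured from the start of heating after background subtraction. The write-up should give the threshold, frame interval, temperature and droplet volume. Droplets that merged or shrank should be flagged, and those still dim at the end should be retained as censored observations. He can then plot the fraction remaining dim against time and report the lag-time distribution as planned.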